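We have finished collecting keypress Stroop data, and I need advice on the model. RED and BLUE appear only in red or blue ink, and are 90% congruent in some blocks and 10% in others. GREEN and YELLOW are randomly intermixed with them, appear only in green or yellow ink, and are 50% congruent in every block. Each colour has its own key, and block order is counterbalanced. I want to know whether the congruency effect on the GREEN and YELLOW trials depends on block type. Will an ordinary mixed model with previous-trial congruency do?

Yes, it will. That approach gets into trouble when the analysed words themselves have different congruent proportions in different blocks. A word retrieves the response from its last occurrence, even several trials back, and unequal chances of needing that response again can create a block interaction. Labs disagree on how much this explains, so check it directly if you ever analyse RED and BLUE.

Your question concerns GREEN and YELLOW, which are 50% congruent throughout and have their own colours and keys. Their last response has a one-half chance of being required again, on both congruent and incongruent trials, in both block types. Any matching benefit therefore cancels out of your comparison, and you can use the standard analysis.

1. In the full sequence, code current congruency (`cong`), previous-trial congruency (`prev_cong`) and block type as ±0.5. Do this first, since the preceding word will often be RED or BLUE.
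2. Remove each block's opening trial, errors and trials following errors, and apply your planned response-time limits.
3. Keep the GREEN and YELLOW trials.
4. Test whether block position moderates the congruency-by-block interaction. If it does, analyse first blocks separately to avoid carryover, which your counterbalancing permits.
5. Fit a multilevel model of response times with `cong * block_type`, including participant intercepts and the random slopes your data support.
6. Add `cong * prev_cong` on the same trials. This matters because your analysed trials follow conflict more often in the mostly incongruent blocks.
7. Report the interaction and its confidence interval from both models, along with the congruency effect in each block type.

If the effect is reliably smaller in mostly incongruent blocks after that adjustment, you can read it in the usual way, as evidence of block-wide control extending to unbiased items. If it is not, use the interval to say how large a difference remains plausible.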